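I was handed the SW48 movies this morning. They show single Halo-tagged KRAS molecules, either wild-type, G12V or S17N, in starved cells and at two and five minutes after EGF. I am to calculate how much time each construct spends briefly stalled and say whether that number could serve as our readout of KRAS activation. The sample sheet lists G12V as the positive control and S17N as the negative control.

These stalls arise when KRAS binds something slow, and that can be an activator as well as an effector. S17N binds effectors poorly but grips exchange factor roughly five times more tightly than wild-type does. Recruited SOS1 can be trapped about twice as much as BRAF, so my supposed negative control could beat G12V.

I will therefore use the starved wild-type movies as my low reference and compare trapped time over tracked time at matched time points. I also need SOS1 and BRAF tracks under the same EGF treatment. Then I can make a rough prediction from Σ pᵢfᵢ, where pᵢ is the share of time in each free or bound state and fᵢ is its trapped fraction.

If S17N comes out high, I will look for low GTP loading by pull-down and for two-color colocalization with SOS1 beyond that of an inert membrane protein. Findings vary between labs and the mechanism rests on correlation, so I should test it here by depleting SOS1. Stalling can remain a rough activation readout for G12V versus wild-type.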